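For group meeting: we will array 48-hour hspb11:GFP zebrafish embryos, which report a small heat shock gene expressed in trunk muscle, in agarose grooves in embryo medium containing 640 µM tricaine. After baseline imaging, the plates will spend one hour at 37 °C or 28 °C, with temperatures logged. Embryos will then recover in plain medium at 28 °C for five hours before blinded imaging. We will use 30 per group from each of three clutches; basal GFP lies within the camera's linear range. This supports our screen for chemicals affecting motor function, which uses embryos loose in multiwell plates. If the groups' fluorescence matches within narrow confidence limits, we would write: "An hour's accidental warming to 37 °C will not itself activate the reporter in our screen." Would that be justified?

The statement requires both that the test could detect a response and that its embryos would respond like those in the screen.

Detection looks adequate. Logged temperatures will show whether the plates reached 37 °C and for how long. Five hours allows GFP to be made and to mature, and GFP is stable enough to preserve a brief response. Basal signal is within the linear range, and 90 embryos per condition across three clutches, with narrow confidence limits, would exclude a substantial rise under the tested conditions.

Those conditions, however, include 640 µM tricaine, or about 170 mg/L, which is a full anaesthetic dose. It acts within minutes and remains present for the whole hour of warming. By blocking neuronal sodium channels, it removes the nerve-driven contraction of trunk muscle, whereas the loose embryos in the screen can move.

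This matters because warming could reach the reporter by two routes. Heat may activate the heat shock response directly, which should remain possible under anaesthesia. It may also increase motor activity, imposing calcium and mechanical stress on the muscle. A muscle stress reporter used to screen for effects on motor function can be expected to respond to that second route, which tricaine would suppress. Recovery in plain medium does not restore the missing exposure, because movement returns only after the warming has ended. The 28 °C group cannot reveal the problem either, since it is equally anaesthetized.

Matching fluorescence could therefore occur even if warming does activate the reporter in moving embryos. It would support only the narrower claim that an hour at 37 °C caused no appreciable rise in anaesthetized embryos five hours later.

The proposed sentence would thus not be justified by this design. The 37 °C and 28 °C exposures should instead be run with embryos loose in the screen's multiwell plates and medium, without tricaine, reserving anaesthesia for the final imaging and taking baseline images from siblings. If those groups match within narrow limits, the statement is supported for that stage and readout time.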